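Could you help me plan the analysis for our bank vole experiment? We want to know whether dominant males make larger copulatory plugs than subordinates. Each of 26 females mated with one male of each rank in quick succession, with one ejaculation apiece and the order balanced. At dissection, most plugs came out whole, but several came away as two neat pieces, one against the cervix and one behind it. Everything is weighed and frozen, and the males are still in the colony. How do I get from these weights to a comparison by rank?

Base the rank comparison on new, single matings. It is tempting to give the cervical piece to the first male and the rear piece to the second, but a clean break need not fall between ejaculates. In bank voles, the cervical piece can contain both males' material, with only part of the second plug behind it. You would shortchange the second male and credit the difference to the first. Weighing reveals neither that difference nor how much of the first plug was lost.

1. Record every piece's position and mass, and the total for each female.
2. Enter both males' masses as missing wherever mixing is suspected, including your two-piece plugs. Exclude these cases from individual mass analyses and report their number.
3. Keep them in retention analyses, marking retention as unconfirmed if judged by eye.
4. Rest each male for at least a week, mate him alone with a fresh female, and weigh that plug. Compare these masses by rank. Seminal vesicle mass can substitute if you first check that it predicts single-male plug mass in your colony.

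Your whole plugs probably belong mostly to second males, but fused plugs occur, and the evidence on how often is thin. Confirming origin requires a new, labelled round.

1. For at least 40 days, feed one male a diet in which half the lysine is carbon-13 labelled. Give his rival a matched unlabelled diet.
2. After mating, sample both ends of whole plugs and both halves of each separate piece.
3. Digest with trypsin, run mass spectrometry, and choose an abundant plug peptide with one lysine that appears in every sample.
4. Calculate the labelled male's share as H / [r(H + L)], where H and L are the heavy and light peak areas. Use single matings to confirm that r, the heavy fraction in his own protein, is about 0.5.
5. Check that other plug peptides agree.

Composition can vary along a mixed plug, so do not multiply a local share by its whole mass.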